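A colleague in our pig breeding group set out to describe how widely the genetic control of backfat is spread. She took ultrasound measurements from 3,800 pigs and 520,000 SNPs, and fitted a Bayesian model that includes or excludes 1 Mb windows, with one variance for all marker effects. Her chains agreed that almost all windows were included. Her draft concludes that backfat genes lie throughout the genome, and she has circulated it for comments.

This run cannot support that conclusion. When markers dwarf records, the model can include nearly everything even if few windows matter, and chains can share the error. Switching to per-window variances would merely pin the proportion near its start.

She should keep the single variance and re-estimate on roughly 50,000 evenly spaced SNPs, starting from 0.04 and 0.4. If those chains converge well below one, she should fix their mean when refitting all markers. As the evidence comes from simulated cattle traits, she should first verify recovery of known proportions using her pig genotypes.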